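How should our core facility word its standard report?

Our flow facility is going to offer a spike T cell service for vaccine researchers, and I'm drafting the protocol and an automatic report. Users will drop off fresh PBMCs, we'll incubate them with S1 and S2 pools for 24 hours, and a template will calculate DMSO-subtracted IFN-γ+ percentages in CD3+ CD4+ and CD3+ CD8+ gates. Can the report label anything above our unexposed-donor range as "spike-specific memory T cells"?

Change the protocol before you adopt that label. A day-long spike stimulation brings in MAIT, γδ T and NK cells, and such bystanders end up as the larger share of IFN-γ+ events. Your CD3 gate rejects NK cells, but the others can add an as yet unknown amount to the percentages you print.

Your reference range won't expose this. Unexposed donors show little MAIT response, so the extra signal in vaccinees looks just like memory. It needs peptide recognition as well as IFN-γ receptor signalling, so it also remains after DMSO subtraction.

Make eight hours the standard service, with brefeldin A (5 μg/ml) and monensin (2 μM) added halfway through. Your present template is appropriate for that duration.

For users who need 24 hours, offer a separate panel and template. It should select CD3+ lymphocytes, reject TCRγδ+ cells, reject cells that are both Vα7.2+ and CD161-high, and then calculate the CD4 and CD8 responses against identically gated DMSO wells.

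Print the duration and gating on every report, and set a morning drop-off deadline so that the eight-hour run is the default.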